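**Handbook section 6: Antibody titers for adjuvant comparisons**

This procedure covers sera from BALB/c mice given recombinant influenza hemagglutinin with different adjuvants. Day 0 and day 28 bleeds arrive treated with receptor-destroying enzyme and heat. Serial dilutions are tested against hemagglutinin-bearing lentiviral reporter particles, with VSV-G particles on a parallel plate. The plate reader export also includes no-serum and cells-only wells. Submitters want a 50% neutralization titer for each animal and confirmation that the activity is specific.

1. **Confirm the species on the submission form.** Ferret serum can inhibit VSV-G nonspecifically despite enzyme and heat treatment, which makes the RD114-derived envelope RdPro the better starting control for ferrets. These samples come from mice, for which VSV-G is a reasonable choice. Use it as usual.
2. **Convert each virus's readings separately.** Percent infectivity is 100 × (serum well − cells-only mean) / (no-serum mean − cells-only mean). Separate calculations allow for stocks of different brightness.
3. **Make the routine check of the VSV-G plate.** Expect values near 100% throughout, within the spread of no-serum replicates. A level curve shows that the serum is not suppressing reporter signal generally.
4. **Inspect the day 0 curves.** These should spare the hemagglutinin particles. Inhibition before immunization would suggest residual inhibitors or earlier exposure.
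5. **Fit the day 28 curves and report the reciprocal dilution giving 50% infectivity.** When steps 3 and 4 pass, describe the activity as specific. A second control envelope would consume scarce mouse serum without changing that conclusion.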